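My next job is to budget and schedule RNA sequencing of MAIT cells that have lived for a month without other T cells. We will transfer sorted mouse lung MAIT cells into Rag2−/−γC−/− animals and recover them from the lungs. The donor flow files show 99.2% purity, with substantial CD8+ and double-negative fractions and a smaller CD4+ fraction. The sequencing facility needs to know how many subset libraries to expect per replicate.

The remaining 0.8% matters, because it will spend a month in hosts with no lymphocytes of their own. Conventional T cells can climb to something like 10% in half that time. Sorting again at harvest would keep them out of the libraries, but would not undo their influence on MAIT gene expression.

They need removing early with anti-CD4 and anti-CD8. It is tempting to conclude that I should then budget for double-negative libraries alone. That would throw away two subsets I should still have. After brief treatment and subsequent expansion, MAIT frequency is only slightly changed and the three subsets remain near wild-type proportions, even though two of them display the targets. Nobody has established why.

My plan is as follows.

1. I will collect donor lungs seven days after priming, sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells, and save the input subset profile.
2. Each host will receive 10^5 cells intravenously.
3. On days 2 and 6, I will administer 0.1 mg of each antibody intraperitoneally. Dosing ends there, as I cannot assume that longer treatment spares the graft.
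4. I will harvest at one month, comfortably beyond the two weeks needed for stabilisation.
5. Before committing the main cohort, I will run this schedule with treated, untreated and antibody-only mice. The evidence is slim enough that modest subset shifts remain possible.
6. In that pilot, I will confirm that tetramer-negative T cells are gone and count each MAIT subset. If a coreceptor stain is blank, I will investigate masking by leftover antibody before cancelling its library.

I will quote three libraries per replicate, using the pilot counts to decide how many lungs to pool. Preserved proportions do not guarantee unchanged transcription, so our interpretation must acknowledge the treatment.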